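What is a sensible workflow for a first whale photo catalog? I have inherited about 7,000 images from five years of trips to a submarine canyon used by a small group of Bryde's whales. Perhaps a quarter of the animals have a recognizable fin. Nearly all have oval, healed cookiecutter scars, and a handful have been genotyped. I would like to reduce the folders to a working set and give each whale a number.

Most people would first filter for close, square-on views of a complete fin. That works for outlines, but most of your whales must be identified by indented scars, which can be easier to see as the animal angles toward or away from you. Filtering those views out risks giving one whale several numbers. With a small population, you can afford this instead.

1. Save all images with legible fin or body features, including faraway, oblique, and finless ones. Save clear views of unmarked animals as well. This step matters most, since nothing later recovers rejected evidence.

2. Organize them by surfacing and then by whale. Take the best image per body region, side, and angle, treating oblique and broadside views as different records.

3. Calculate body grade = focus + contrast. Excellent, moderate, and poor focus score 1, 4, and 9. Ideal, reasonable, and poor contrast score 1, 3, and 9. The result is excellent at 2–4, good at 5–7, fair at 10, and poor from 12.

4. Calculate fin grade = body grade + angle + visibility. Perpendicular, slight, and oblique angles score 1, 2, and 9. A complete fin scores 1 and an obstructed fin 8. This is excellent at 4–6, good at 7–9, fair at 10–11, and poor from 12. An immaculate oblique image gets 2 for the body and 12 for the fin, so never reject scar images by fin grade.

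5. Enter view, mark type, body location, and scar count in a spreadsheet. Accept matches only when two examiners agree, with at least one conspicuous feature and, for nondescript fins, multiple body marks.

6. Test the process, because the case for oblique views rests on limited observation. Track known scars across surfacings to find your angle and distance limits, and count confirmed matches in a subset with and without oblique images. Compare identities with your genotypes, and use the recognizable fins to check how long scars last.

If you later estimate abundance by capture-recapture, select a separate subset under fixed quality rules that ignore how well marked each whale is.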